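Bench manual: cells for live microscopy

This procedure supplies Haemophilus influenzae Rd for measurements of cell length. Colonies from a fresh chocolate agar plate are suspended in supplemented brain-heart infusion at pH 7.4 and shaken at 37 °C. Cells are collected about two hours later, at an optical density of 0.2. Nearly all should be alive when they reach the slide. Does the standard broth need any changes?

A hasty switch to alkaline broth would correct for acid that has not yet accumulated. Starting near pH 9.0 helps cultures that acidify their medium overnight and are collected in stationary phase. These cells leave the broth after two hours, early in exponential growth.

1. Keep the broth at pH 7.4, because it supports prompt growth.
2. Collect at the stated density, while acidic waste is still slight.
3. Revisit the starting pH by plate counts only if collection moves to the next morning, when survival in spent broth matters.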